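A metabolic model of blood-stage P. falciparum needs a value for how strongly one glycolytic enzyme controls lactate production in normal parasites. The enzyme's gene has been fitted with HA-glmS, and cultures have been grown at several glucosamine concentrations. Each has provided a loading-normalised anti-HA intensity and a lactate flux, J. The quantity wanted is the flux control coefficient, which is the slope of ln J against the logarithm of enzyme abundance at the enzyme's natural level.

Each band intensity arises from a chain of multiplications. The unedited parasite makes an amount P. Inserting the cassette multiplies this by a factor B, glucosamine leaves a fraction r, and detection contributes a constant k. Untreated and treated signals are therefore kPB and kPBr.

Dividing one by the other gives r, and B cancels. No amount of replication within the tagged line can recover it. Yet abundance relative to normal is

W = PBr / P = B × r.

The required coefficient is d ln J / d ln W at W = 1, which corresponds to r = 1/B. Taking the slope at the untreated point instead evaluates it at W = B. If B were two, natural abundance would be reached only after half the signal had gone, and the initial slope could understate control because the enzyme was in surplus. Evidence on typical values of B is scant, so it must be measured, which dictates the procedure.

1. To obtain P, include the parent alongside independent edited clones, both with and without glucosamine. Take at least three biological replicates at matched stages, since P varies through the cycle.

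2. To make k equal in both lines, use a native antibody or targeted mass spectrometry. Efficiency-corrected RT-qPCR of unaltered coding sequence offers only a proxy.

3. From normalised signals, estimate B as untreated edited over untreated parent, and r as treated over untreated edited. Multiply within each replicate to obtain W, and report the uncertainty of all three.

4. Test the assumptions. Glucosamine should not move parental expression, growth or flux, and both protein assays should return similar r. Using abundance also assumes that the tag leaves catalytic activity intact.

5. Measure flux and growth in every arm, preferably through three cycles, and fit the slope around W = 1. Flux there should match the parent's.

If B is near one, the simple analysis survives. If B is high, defects eased by glucosamine suggest overexpression. If the measured range of W does not reach one, the coefficient is an extrapolation and must be labelled as such.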